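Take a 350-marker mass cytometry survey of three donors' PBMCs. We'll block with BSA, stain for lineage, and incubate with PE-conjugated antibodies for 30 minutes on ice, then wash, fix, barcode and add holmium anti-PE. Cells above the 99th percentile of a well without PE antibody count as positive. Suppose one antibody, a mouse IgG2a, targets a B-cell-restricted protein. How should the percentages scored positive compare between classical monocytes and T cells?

We should expect classical monocytes to score well above T cells, even though neither carries the target. T cells should stay near the 1% set by our threshold, while a substantial fraction of monocytes, possibly most, could be called positive.

We might hope that the well without PE antibody accounts for background, but it captures only the signal from the anti-PE reagent and the other shared steps. It would be adequate if the PE antibody stuck negligibly to cells lacking its antigen. Here, however, classical monocytes express CD64, the high-affinity Fc receptor, which binds mouse IgG2a strongly. BSA does not block that receptor, and binding occurs on ice. Our lineage antibodies may occupy some sites, but we cannot rely on them to saturate it. Antibody that survives the wash is then fixed in place and detected just like specifically bound antibody. Resting T cells lack CD64, so the error falls on the monocytes, and it should recur in all three donors.

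We should therefore add human IgG or an Fc block effective against CD64 before staining, and include a PE-conjugated IgG2a isotype control at a matched concentration, setting thresholds within each cell type. With effective blocking, we expect monocytes to fall towards the T-cell level while B cells remain positive.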